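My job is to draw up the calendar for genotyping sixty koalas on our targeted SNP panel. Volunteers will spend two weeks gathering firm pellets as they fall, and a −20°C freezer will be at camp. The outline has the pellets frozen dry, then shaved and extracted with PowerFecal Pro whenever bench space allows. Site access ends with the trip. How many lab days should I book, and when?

Before counting days, I notice that the outline postpones separating a sparse surface deposit from the lump that carries it, and then does so by cutting. That probably recovers less of a deposit, with more of the lump, than rinsing the whole outside would. If so, the work that counts most may belong at the start of the calendar.

The deposit here is koala cells, and the lump is mostly leaf. Shavings from frozen pellets give calls at only about a third of loci. I could schedule everything neatly and learn that many animals were unusable only after we had lost access to them.

I'll therefore drop the shaving days and move cell recovery into the field. One session before departure goes to a pilot that fixes how hard and how long to shake, and another to filling wide tubes with 800 µL of CD1. Volunteers will shake each fresh pellet in its tube, take it out unbroken, and get the wash into the camp freezer straight away. The washes travel home frozen, and only the liquid is extracted. Longer storage than a month is untested, so I'll book five days, at twelve samples a day, in the week after our return, starting with the oldest washes.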